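In mouse metaphase I oocytes recovering from etoposide for two hours, TUNEL on chromosome spreads falls further with nocodazole than without it, yet substantial DNA damage remains by alkaline comet assay. If you read falling TUNEL as repair, you will credit these still-damaged oocytes with the best recovery.

Damage combined with microtubule loss disorganises the bivalents, which lose their cruciform shape and normal cohesin and condensin patterns. This may keep the labelling enzyme from reaching the breaks. Alternatively, the ends may be chemically altered or wrongly joined, leaving fewer to label, so normal-looking chromosomes do not guarantee a valid reading. Nocodazole also impairs recruitment of the repair factor phosphorylated MDC1 to chromosomes, which argues against faster repair.

Two usual controls miss the problem. Undamaged chromosomes stay normal in nocodazole, and TUNEL still rises immediately after etoposide in the drug. The misleading drop emerges during recovery.

TUNEL remains suitable for confirming that etoposide caused damage, even in nocodazole. A signal that stays high after recovery, as it does after CIP2A or CENP-A depletion, also indicates persisting damage, because under-detection cannot create a high signal. If you already have low TUNEL values from recovery in nocodazole, report them as probable under-detection.

With etoposide and nocodazole in these oocytes, expect the drop and measure recovery by comet assay. It reveals damage that TUNEL misses, although it cannot correct TUNEL values. The alkaline version also detects single-strand and alkali-labile lesions, so add a neutral comet for claims about double-strand breaks.

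The drop is not established for other spindle drugs, damaging agents, recovery times or cell types. In those settings, run both assays on one batch before relying on TUNEL. Keep TUNEL for that condition if both rank the groups alike. If TUNEL is lower in the drug while comet tails are as long or longer, use the comet result.

For either assay, collect undamaged, freshly damaged and recovered cells, each with and without the drug. Calculate the fraction of signal remaining in each replicate as (recovered − undamaged)/(freshly damaged − undamaged). Reserve oocytes from every group for the comet assay, and claim better repair in nocodazole only when the comet shows less damage remaining.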